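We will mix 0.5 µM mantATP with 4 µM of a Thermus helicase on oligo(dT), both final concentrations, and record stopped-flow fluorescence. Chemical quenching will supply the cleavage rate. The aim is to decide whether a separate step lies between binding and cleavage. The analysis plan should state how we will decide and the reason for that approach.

If no slow phase appears despite cleavage, we will measure mantADP's Kd for enzyme-DNA, estimate retained product as 4/(4 + Kd) in micromolar units, and try a hydrolyzable analog whose product stays bound. The reason is that one label can miss a phase another shows, though evidence is limited. Cancellation by departing product is only one possible cause, and label insensitivity is another. Because fast cleavage inherits a preceding slow step's rate, matching rates cannot establish order. We will place a phase before cleavage only if it persists with identically labeled ATPγS while measured hydrolysis is negligible.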